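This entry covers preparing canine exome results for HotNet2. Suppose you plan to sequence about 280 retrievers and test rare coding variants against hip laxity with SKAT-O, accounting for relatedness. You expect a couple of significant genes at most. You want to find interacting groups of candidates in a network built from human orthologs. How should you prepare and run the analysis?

**Watch for two failures.** HotNet2 does not run with fewer than 20 genes, and a long input list can yield mostly false candidates. In underpowered simulated exomes, heating only genes with a false discovery rate (FDR) below 0.05 either prevents a run or lowers sensitivity toward that of single-gene tests. Heating the top 50 or 100 drops precision below half, and cutting at a local FDR inflection is erratic. This is established for 10–50 causal genes mostly clustered in iRefIndex, so in dogs and an ortholog network it is a risk to check.

**Build a starting input.**

1. Convert the SKAT-O p-values to FDRs and keep genes below 0.5.
2. If that leaves fewer than 20, use the 20 best-ranked genes instead.
3. Set their heat to −log p and all other heats to zero.

**Test its length before interpreting any subnetworks.** Twenty is simply the least the software accepts.

4. Choose one rule for the edge threshold, δ, and apply it throughout.
5. Run the top 20, top 50 and top 100. Count how many genes ranked beyond 20 appear in each longer run's output.
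6. Rebuild the longer inputs, leaving the first 20 alone but transferring each remaining score to a random gene with a similar number of interaction partners. The gene that gave up its score gets zero.
7. Run several such randomizations and count how often the replacements appear.

**Act on the comparison.** If replacements are reported about as often as the dogs' own next-ranked genes, those additions look like noise. A clear excess for the original genes suggests that 20 is too few. Continue to use strict multiple-testing correction for any claim about an individual gene. For the network analysis, adopt a longer list if it shows that excess, and otherwise keep the starting input.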